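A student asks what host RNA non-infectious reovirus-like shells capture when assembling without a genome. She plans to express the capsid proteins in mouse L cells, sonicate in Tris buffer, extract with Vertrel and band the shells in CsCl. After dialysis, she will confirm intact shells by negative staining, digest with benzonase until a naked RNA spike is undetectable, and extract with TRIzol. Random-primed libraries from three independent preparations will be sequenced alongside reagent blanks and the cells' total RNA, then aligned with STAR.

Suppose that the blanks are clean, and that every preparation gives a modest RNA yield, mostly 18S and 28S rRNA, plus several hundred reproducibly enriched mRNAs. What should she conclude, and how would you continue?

Clean blanks make reagent contamination unlikely, and negative staining shows that shells formed and survived purification. Random priming and STAR are also suitable for identifying host transcripts. What remains uncertain is whether the sequenced RNA was inside the shells.

Solvent extraction and CsCl banding work well for virions, whose abundant genomes overwhelm traces of host RNA. Genome-free shells may contain very little RNA, so the same traces could make up the entire library. Free RNA and intact ribosomes are denser than the shells, which argues against simple co-banding, but does not exclude small amounts carried in protein-rich aggregates or bound to capsid surfaces. Such material could easily be missed by microscopy.

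Benzonase does not settle the matter. Loss of a naked spike shows that accessible RNA was digested, whereas RNA folded within ribosomal remnants or coated with protein can survive without being encapsidated. A modest yield dominated by 18S and 28S rRNA is just what this carryover would produce, although indiscriminate capture could produce it too. The enriched mRNAs are equally ambiguous, because a purification can reproducibly favour transcripts by length, structure or bound proteins. Neither total cellular RNA nor a reagent blank measures that selection.

She should conclude only that nuclease-resistant host RNA co-purifies with the shells, with a substantial risk that much of it is background. Two controls should come next. First, she should process equal numbers of cells expressing an assembly-defective capsid set, collect the same density fraction, and compare absolute RNA amounts using a standard added at extraction. Second, she should compare nuclease digestion of intact and opened shells, including a ribosome spike from another species to show whether the opening treatment also exposes protein-protected RNA. Transcripts that depend on assembly and become digestible specifically when shells open could be called captured with reasonable confidence.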